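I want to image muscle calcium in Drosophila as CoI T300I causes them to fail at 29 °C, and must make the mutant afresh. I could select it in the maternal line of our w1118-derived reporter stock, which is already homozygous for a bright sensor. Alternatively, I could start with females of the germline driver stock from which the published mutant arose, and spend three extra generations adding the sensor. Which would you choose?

Your two routes differ in what gets inherited along with the mutation, as well as in speed. An allele may owe its reputation to a second, symptomless variant on the same DNA molecule. Make it on another molecule and you can obtain the right genotype at that site with none of the disease.

The mothers decide which molecule you get. Your reporter line probably has w1118 mtDNA, so the shortcut is likely to produce healthy mutants. You would record normal calcium signals and might infer that oxidase failure spares calcium handling, when no failure had occurred.

Take the second route. T300I needs leucine 109 in the mitochondrial subunit CoIII to be temperature-lethal, and the proline in w1118 and most surveyed stocks suppresses it. Stock labels aren't proof, so first compare your driver culture's mitochondrial coding sequence with the original and confirm homoplasmic leucine. Cross its females to males carrying the restriction enzyme, and later introduce the sensor through males too. Check both sites and homoplasmy, give the donor control the same sensor and nuclear background, and verify that mutants die within five days at 29 °C before booking the microscope.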